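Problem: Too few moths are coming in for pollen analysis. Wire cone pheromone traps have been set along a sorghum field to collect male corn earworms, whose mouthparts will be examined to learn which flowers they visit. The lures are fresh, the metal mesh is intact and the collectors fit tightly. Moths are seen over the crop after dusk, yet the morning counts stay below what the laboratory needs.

Likely cause: Gray mesh shows up poorly against leaves, and males seem to steer by brightness as well as scent, even at night.

Remedy: Tie white cheesecloth around the cone and, separately, the collector, without blocking the entrance or funnel. Yellow also works. The improvement is unpredictable, ranging from about half again as many moths to several times as many.

Check: Run several wrapped and bare pairs with identical lures, exchange positions nightly, and compare each trap's fraction of its pair's catch. Include white nylon traps before buying replacements, since wrapped wire may outcatch them, though evidence is slim.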